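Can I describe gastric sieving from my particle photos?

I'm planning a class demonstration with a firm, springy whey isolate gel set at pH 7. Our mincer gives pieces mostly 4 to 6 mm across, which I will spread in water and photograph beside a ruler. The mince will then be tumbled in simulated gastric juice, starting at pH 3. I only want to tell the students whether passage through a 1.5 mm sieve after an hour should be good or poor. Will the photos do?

Yes, they will. Your pieces are individually several times wider than the openings, and for coarse pH 7 whey mince, dispersed images correctly anticipate poor passage.

The case where photos mislead is finely minced whey gel that was set at pH 3. It looks mostly small enough to pass, but in a tumbled digest started at pH 3, about a fifth of its nitrogen stays on the sieve from 30 to 90 minutes. Fragments sticking together may be responsible, although that hasn't been shown. With that gel you would need to measure the nitrogen that gets through.

Your digest also starts at pH 3, but your gel is neutral and coarse. Even if some pieces did stick together, they would already have been too big, so your answer would be the same.

Calibrate the photos against the ruler, measure the separate pieces, and show the students how their widths compare with 1.5 mm. Keep the claim qualitative, as you intend, and tell them to expect poor passage.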